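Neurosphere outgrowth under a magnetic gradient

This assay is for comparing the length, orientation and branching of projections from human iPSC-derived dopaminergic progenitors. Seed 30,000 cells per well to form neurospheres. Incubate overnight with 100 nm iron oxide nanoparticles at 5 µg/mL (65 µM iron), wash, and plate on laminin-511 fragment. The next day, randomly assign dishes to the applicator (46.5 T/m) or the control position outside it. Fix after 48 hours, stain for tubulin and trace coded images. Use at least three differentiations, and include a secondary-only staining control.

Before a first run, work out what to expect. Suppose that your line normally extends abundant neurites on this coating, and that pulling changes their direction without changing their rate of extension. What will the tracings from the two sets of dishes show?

Both sets should show abundant neurites of similar length, but with different orientations. Control spheres will have a roughly symmetrical radial halo, whereas neurites in the applicator will bend towards the stronger field, giving a lopsided halo.

Pulling changes only the heading of each growing tip, so 48 hours at the same extension rate produces the same path length. The effect will appear as a larger fraction of neurites pointing along the force, and a higher mean cosine of their angle to it. Nothing assumed here predicts a change in branching.

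Could the particles damage the progenitors enough to spoil the comparison? That would require substantial toxicity, and an overnight exposure to 5 µg/mL followed by washing is mild. Iron oxide toxicity generally becomes a concern at tens to hundreds of µg/mL. Both sets are also loaded identically before randomisation, so any slight stress is shared and cannot give growth a direction. Expect healthy outgrowth in both, with a directional bias in the applicator dishes that recurs across differentiations.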